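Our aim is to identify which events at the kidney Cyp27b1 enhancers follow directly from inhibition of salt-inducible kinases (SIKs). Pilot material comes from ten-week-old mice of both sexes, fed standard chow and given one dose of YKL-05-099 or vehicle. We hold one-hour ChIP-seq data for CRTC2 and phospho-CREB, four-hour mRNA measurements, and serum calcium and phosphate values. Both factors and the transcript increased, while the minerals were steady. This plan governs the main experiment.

Occupancy in a dosed mouse arises from the drug's action in the kidney together with any hormonal changes it provokes. SIK inhibition frees CRTC2. Parathyroid hormone (PTH) does this too, and also causes CREB phosphorylation. A drug that raises PTH can therefore produce a response severalfold larger than its target would predict, even with steady minerals. Findings on this rise conflict between laboratories, so we will test for it directly. The first two steps matter most.

1. We will measure serum PTH and FGF23 at 0.5, 1, 3, 6 and 24 hours after each inhibitor and vehicle. FGF23 suppresses Cyp27b1 and may blunt later expression.

2. We will compare YKL-05-099, the structurally unrelated SK-124, injected PTH, and their matched vehicles. SK-124 will serve as the PTH-neutral comparator only if our serum results support that role.

3. A short time course will set each harvest. Starting points are 30 minutes for chromatin after PTH, one hour for chromatin after inhibitors, and three to six hours for inhibitor-induced mRNA. A PTH control collected at one hour could look falsely negative.

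4. CRTC2 will report target inhibition, and phospho-CREB will report upstream signaling. At each enhancer, fold change will equal treated normalized read density divided by matched vehicle density. Raw counts will be reviewed for low baselines that exaggerate ratios.

5. Responses to both inhibitors will be classed as probably on-target. Responses seen only with PTH and a PTH-raising inhibitor will be classed as probably indirect. A negative SK-124 result will be accepted only if that compound recruited CRTC2.

6. We will repeat the treatments under PTH receptor blockade, which should remove indirect responses and spare direct ones.

Until blockade is complete, differences in potency or off-target activity will remain possible explanations. Estimates will apply only to the enhancers and doses tested.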